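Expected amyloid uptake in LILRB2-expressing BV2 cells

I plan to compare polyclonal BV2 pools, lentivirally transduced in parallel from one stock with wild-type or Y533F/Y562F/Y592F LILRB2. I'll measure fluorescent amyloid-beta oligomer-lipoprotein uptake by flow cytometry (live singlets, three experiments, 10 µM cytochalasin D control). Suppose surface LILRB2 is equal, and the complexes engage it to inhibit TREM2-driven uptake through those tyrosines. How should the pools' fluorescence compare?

Phosphorylated inhibitory tyrosines on LILRB2 recruit SHP phosphatases, which oppose signalling through TREM2, DAP12 and SYK. On the stated assumptions, the wild-type receptor restrains uptake, whereas the triple phenylalanine mutant binds the complexes without applying that brake.

One risk is that separately transduced pools carry different amounts of TREM2. That would be a serious concern with single clones, but polyclonal pools made in parallel from one stock average over many integration sites and founder cells. A TREM2 difference large enough to erase or mimic the inhibition would require a severe bottleneck or substantial drift, and nothing here suggests either.

Flow cytometry also counts complexes bound to the surface. However, LILRB2 levels and extracellular domains are the same, so this contribution should be similar in both pools. It would compress the raw ratio without reversing it, and the cytochalasin D samples provide an estimate for subtraction.

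The Y533F/Y562F/Y592F pool should therefore be more fluorescent than the wild-type pool, reflecting greater amyloid uptake. Cytochalasin D should bring both down to a similar low level and largely remove the gap. The size of the difference cannot be predicted from the information given.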